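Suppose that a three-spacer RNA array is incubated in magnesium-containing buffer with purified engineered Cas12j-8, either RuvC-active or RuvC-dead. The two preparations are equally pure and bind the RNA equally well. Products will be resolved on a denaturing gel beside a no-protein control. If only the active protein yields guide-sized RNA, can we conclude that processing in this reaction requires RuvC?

Gross misfolding of the mutant is the customary objection, but its normal RNA binding answers that.

A requirement found with isolated components can mislead when it is extended to cells, where other things may happen. This protein is an example. Its RuvC-dead base editors edit three sites from plain arrays in HEK293T cells about as well as with single guides, and reportedly need no 3′ ribozyme. The reason is unknown, but cellular designs should start bare and gain processing elements only if they underperform.

That error needs a step from tube to cell, and none is taken here. The reaction contains no cells, the gel displays cleavage directly, and the claim concerns only this reaction. The ordinary reading stands without further controls. Report that array processing requires an intact RuvC site under these conditions.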